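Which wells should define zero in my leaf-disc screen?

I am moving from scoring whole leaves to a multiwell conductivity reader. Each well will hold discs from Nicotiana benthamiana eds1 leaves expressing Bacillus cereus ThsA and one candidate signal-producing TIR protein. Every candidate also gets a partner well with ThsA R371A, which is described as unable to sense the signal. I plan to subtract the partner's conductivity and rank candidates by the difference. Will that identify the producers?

Best answer: That subtraction could discard your best producers. The SLOG domain, where R371A sits, seems to keep the NADase switched off in addition to binding signal. In these leaves R371A can deplete NAD+ and kill with no producer present. Your blank would then leak heavily, and a real hit could score zero or below. Other pocket substitutions can do the same, so swapping residues is no safe fix.

Run a pilot plate first.

1. Most importantly, express R371A alone beside wild-type ThsA alone. Include catalytically dead N112A, empty vector and a constitutive NADase such as active SARM1.
2. Repeat with a known active producer and its catalytic-glutamate mutant. ThsB with part of its BB-loop replaced by glycines is suitable, whereas wild-type ThsB is silent here.
3. Infiltrate at an OD600 of 0.4 per construct, making up to 0.8 with empty vector. Dilute any toxic producer until it neither lowers NAD+ nor kills alone, even if that means going below 0.01.
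4. Take spare discs for NAD+ at about 40 hours, since your reader can miss partial depletion that leaves cells alive. Record conductivity from day three, and inspect the source leaves on days five to six.
5. Confirm similar ThsA protein levels. If R371A alone removes more NAD+ than wild type alone, it is autoactive. It is simply signal-blind only if basal activity is not raised and the producer adds nothing. Lower its expression before judging that response if NAD+ is barely detectable.
6. Add N112A to the pocket mutant, which should abolish depletion and death.

For the screen itself, subtract wild-type ThsA paired with each candidate's catalytically dead version, and keep N112A wells to reveal damage independent of ThsA activity.

This behavior is known from one overexpressed ThsA in one plant, and its mechanism is unsettled, so repeat the pilot if you change either.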